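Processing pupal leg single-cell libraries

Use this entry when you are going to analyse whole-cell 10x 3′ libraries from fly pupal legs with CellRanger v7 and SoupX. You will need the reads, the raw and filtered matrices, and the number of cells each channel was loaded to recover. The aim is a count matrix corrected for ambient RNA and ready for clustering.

1. Plot log UMIs per barcode for each library. CellRanger routinely calls surplus low-UMI barcodes in this tissue, and these can inflate SoupX's estimate and cause oversubtraction.
2. Estimate contamination from default calls and from top-ranked barcodes at several cutoffs near expected recovery. This shows whether the surplus matters. Uniformly low values need no cap, while uniformly high values call for investigating real contamination or marker choice.
3. Inspect the low peak for distinct markers, since it could contain real RNA-poor cells. If you find some, first try keeping those barcodes and estimating from confident cells.
4. If estimates drop to a plateau and such markers are absent, rerun with `--force-cells` about 20% above expected recovery to stabilise the estimate. Do this also if you cannot run the check.
5. Replot, and raise the cap if the low peak is gone, because usable cells can outnumber the prediction.
6. Clear out the remaining poor barcodes by cutting at the library's own trough, then dropping cells with under 450 genes or over 10% mitochondrial reads.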